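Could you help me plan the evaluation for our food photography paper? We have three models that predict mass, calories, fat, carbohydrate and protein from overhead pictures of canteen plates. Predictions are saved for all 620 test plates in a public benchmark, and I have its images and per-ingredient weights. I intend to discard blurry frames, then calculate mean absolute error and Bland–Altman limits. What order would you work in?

Put the benchmark's labels ahead of the blurry frames, whose removal usually gains little. Just one plate recorded 5 kg too heavy would lift a residual standard deviation of 40 g to about 200 g in your split, widening the limits fivefold.

1. Leave the predictions closed. Tabulate quartiles, standard deviations and extremes for all five targets in every split, looking for impossible servings.
2. Compare each ingredient with its usual portion and confirm that the weights add up. A believable plate mass can conceal an absurd oil entry.
3. View the flagged plates. Repair weights only with independent evidence, such as an unmistakable decimal slip, and recompute mass and nutrients. Keep real large helpings, exclude irreparable records from the corrected copy, and log everything.
4. Score against each label version. With d = prediction − reference, MAE is mean(|d|) and the limits are mean(d) ± 1.96 × SD(d).
5. Publish both, with counts of repairs and exclusions. The original scores allow comparison with other papers, while the corrected ones better describe accuracy.

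If your split proves clean, score it once.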